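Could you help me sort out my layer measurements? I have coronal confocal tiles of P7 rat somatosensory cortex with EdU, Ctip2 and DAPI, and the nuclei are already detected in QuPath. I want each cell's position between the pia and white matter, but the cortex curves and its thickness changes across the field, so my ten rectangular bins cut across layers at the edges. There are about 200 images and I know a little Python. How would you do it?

I'd give each cell a relative depth, calculated as its distance to the pia divided by the sum of its distances to the pia and white matter. This runs from 0 to 1 and follows both curvature and thickness.

1. In QuPath, draw two polylines per image, classed as Pia and WM, extending beyond the region you count. Use DAPI to place the lower line consistently relative to the subplate.

2. Check the pixel calibration, then run "Distance to annotations 2D" under Analyze, Spatial analysis. Turn that step into a script and run it for the project.

3. Export the detection measurements. In pandas, rename the distance columns and calculate `df["depth"] = df.pia / (df.pia + df.wm)`.

4. Make ten bins with `pd.cut(df.depth, np.linspace(0, 1, 11), include_lowest=True)`. Exclude cells outside the cortex and near edges where either boundary is cut off.

5. Calculate the fraction of EdU cells in each bin per animal, accounting for litter in your statistics.

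Try five images first, plotting cells coloured by bin. The bright Ctip2 band in layer 5 should sit at a similar depth in the centre and at the edges. If it drifts in sharply curved regions, solving Laplace's equation between the boundaries gives better paths for measuring depth, but somatosensory cortex rarely needs that.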